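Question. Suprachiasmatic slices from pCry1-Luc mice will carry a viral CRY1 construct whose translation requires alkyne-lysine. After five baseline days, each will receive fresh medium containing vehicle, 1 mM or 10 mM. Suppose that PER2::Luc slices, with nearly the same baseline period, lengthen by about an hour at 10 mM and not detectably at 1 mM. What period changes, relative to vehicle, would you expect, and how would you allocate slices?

Model answer. The obvious worry is that changing the medium disturbs the clock, but vehicle slices undergo the same change, so the comparison allows for it.

More important is that the benchmark contains a protein with an appendage, whereas the new system has the natural form. Extra material can block existing contacts or supply new ones, and this may show only under challenge. In RNA target mapping, for example, a probe with a built-in purification tag can collect enough unrelated RNA to hide its true target, probably because the tag or linker is slightly sticky.

Here the appendage is luciferase, and its carrier, PER2, binds CRY1. Matching baselines do not show that the two clocks handle extra CRY1 alike. Empirically, the fusion line is less sensitive, though altered binding remains a conjecture. Adopting its figures would understate both effects and miscast 1 mM as a negative control.

The pCry1-Luc slices should lengthen more: by a little under an hour at 1 mM, and by up to about two hours at 10 mM. Since these estimates rest on limited evidence, plan for only 0.6 h at the low dose. With an SD of 0.5 h, 80% power requires 15 slices per group. Raise that to 19 at 10 mM, where damping may leave some without a measurable period.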